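The dye DiI is meant to outline membranes so that cell protrusions can be counted. However, it poorly fills the fine tubules induced by an overexpressed membrane protein, possibly because it partitions unevenly. Staining every group identically can then undercount the very group that makes the tubules.

An anti-peptide serum is meant to measure a protein on a blot. It can miss the form with a fatty acid attached nearby, perhaps through masking, so a shift towards that form looks like a fall in amount.

Both detectors see only some forms of their target, and replication merely repeats the omission.

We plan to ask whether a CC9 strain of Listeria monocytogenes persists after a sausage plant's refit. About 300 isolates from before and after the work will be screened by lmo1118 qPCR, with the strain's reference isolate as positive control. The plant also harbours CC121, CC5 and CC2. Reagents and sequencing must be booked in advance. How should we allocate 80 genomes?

It is tempting to book 40 positives from each period. But this assay also sees only one form, because lmo1118 can be missing from isolates otherwise nearly identical to the reference. Those isolates are the unstained tubules of this survey. If they survive the refit, the strain could seem reduced or eradicated, however many positives are sequenced.

The booking must allow for keeping each negative until another identity is shown. Order assays for the other three complexes, with known isolates to calibrate Ct cutoffs locally. Run them sequentially on negatives, commonest first, provisionally allowing two or three reactions per isolate, and remove only unambiguous positives. Schedule sequencing after this step. Give places first to unassigned isolates confirmed as L. monocytogenes, then to CC9 positives across rooms and periods. If 80 is too few, sample both groups and report the unsequenced candidates as unresolved.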